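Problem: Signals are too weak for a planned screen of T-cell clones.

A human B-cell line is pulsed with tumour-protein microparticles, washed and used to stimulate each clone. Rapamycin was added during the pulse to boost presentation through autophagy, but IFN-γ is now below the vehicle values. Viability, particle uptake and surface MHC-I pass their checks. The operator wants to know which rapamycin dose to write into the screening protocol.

Action: Leave rapamycin out unless a pilot shows a benefit, and expect a loss. It can induce autophagy yet suppress the whole assay after washout, including responses to peptide needing no processing. Your checks cannot exclude this. Evidence is narrow, so test your line.

At each dose and with vehicle, run particles beside minimal peptide, matched for response below saturation. Divide drug by vehicle IFN-γ for each antigen, and test the difference between log ratios across independent runs. Equal falls suggest general suppression. Adjust processing conditions only for a particle-specific difference that uptake does not explain.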